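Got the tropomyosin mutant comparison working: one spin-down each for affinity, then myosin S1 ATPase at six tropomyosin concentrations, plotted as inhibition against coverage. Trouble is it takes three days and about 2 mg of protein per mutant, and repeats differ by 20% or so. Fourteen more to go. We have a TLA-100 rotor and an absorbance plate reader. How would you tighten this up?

I'd run binding and ATPase from the same small mixtures, and read the ATPase continuously with an NADH-coupled plate assay. Slopes are more precise than endpoints, and each rate gets its own measured coverage. Keep those spins for every mutant, since an apparent affinity from another actin concentration may predict coverage well for one and poorly for the next.

Start with 350 µL each of 5 µM actin plus 0, 0.25, 0.5, 1, 2 and 4 µM tropomyosin dimer, about 0.2 mg per mutant. Use your current buffer with 0.5 µM S1, 0.5 mM NADH, 1 mM phosphoenolpyruvate and about 20 U/mL each of pyruvate kinase and lactate dehydrogenase. After 30 minutes, start two 100 µL wells with 2 mM MgATP and follow 340 nm at 25 °C.

Add ATP to another 100 µL and immediately spin at 80,000 rpm for 15 minutes, also at 25 °C. Raise phosphoenolpyruvate if it won't last the spin, because rigor S1 recruits tropomyosin. Check first that lactate dehydrogenase doesn't obscure tropomyosin on the gel. If it does, add the coupling enzymes only to the wells and use 5 mM MgATP throughout.

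The rotor's 20 places take two mutants plus wild type, so you need seven runs per replicate. Use single-use S1 aliquots, subtract the S1-only rate and normalize to each plate's tropomyosin-free wells. Try wild type three times first, aiming for 10% agreement.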